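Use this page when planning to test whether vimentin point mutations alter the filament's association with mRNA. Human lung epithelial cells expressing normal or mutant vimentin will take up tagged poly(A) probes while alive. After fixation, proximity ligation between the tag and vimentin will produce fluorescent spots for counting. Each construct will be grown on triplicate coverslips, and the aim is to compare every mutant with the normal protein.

1. Allow 15 minutes in growth medium after probe loading, so the cells can recover.
2. Apply methanol for 10 minutes, then acetone for 2 minutes, at −20 °C. In A549 lung cells this outperforms 1% paraformaldehyde and Triton for poly(A)–vimentin signal, even with a microtubule-stabilizing buffer. Expect a similar benefit with your cells and antibody.
3. Evaluate the preparation by spots per probe volume in whole-cell stacks. Filament staining and probe volume alone look alike under both treatments and conceal the difference.
4. Confirm that untagged probes and vimentin depolymerization (6 mM acrylamide, 4 hours) each leave almost no spots, to establish specificity.
5. Avoid reading spots as an absolute tally of contacts. The aldehyde might disrupt contacts or obstruct their detection, but it is just as conceivable that the solvents open up access or precipitate RNA onto filaments.
6. Process all constructs together in methanol and acetone, since mixed preparations could mimic a mutation's effect, and state each mutant's value relative to normal vimentin.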